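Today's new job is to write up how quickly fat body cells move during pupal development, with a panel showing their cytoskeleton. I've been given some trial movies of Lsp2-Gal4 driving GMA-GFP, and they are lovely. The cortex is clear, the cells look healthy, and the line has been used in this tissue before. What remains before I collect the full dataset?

Neither beauty nor history tells me that these cells move at their usual pace. GMA-GFP perturbs their speed while sparing them the obvious actin defects that accompany slowing by Utrophin-GFP. I should collect the dataset with LifeAct-GFP, the one of the three that leaves speed without significant change.

That ranking might depend partly on expression level, so I'll test our insertion. I'll follow red nuclei in matched pupae with and without LifeAct-GFP, divide the mean speeds and subtract one, treating each animal as a replicate for the confidence interval.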